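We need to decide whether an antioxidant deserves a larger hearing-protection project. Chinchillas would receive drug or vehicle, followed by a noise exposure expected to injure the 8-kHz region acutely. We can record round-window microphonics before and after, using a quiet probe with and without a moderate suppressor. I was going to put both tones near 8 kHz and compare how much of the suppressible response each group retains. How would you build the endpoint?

I would keep the suppressor at 8 kHz and lower the probe to 8/2.1, or 3.81 kHz. The suppressible response reflects the suppressor's place, so this still tests your region.

Closely spaced tones leave a small residual even before injury. If both groups then sink into noise, you could miss real protection. For a probe around 4 kHz, the wider spacing provides roughly 10 dB more signal, although it does not magnify the loss itself.

1. Deliver the probe at 30 dB SPL and the suppressor at 55 dB SPL through different speakers.
2. Subtract the probe-frequency responses as vectors to get the residual.
3. Repeat each condition, and require a baseline more than 6 dB above noise, estimated as half the difference between repeats.
4. Cover neighboring places at the same ratio, labeling each by its suppressor. An 8-kHz probe in this sweep would test about 17 kHz.
5. Calculate each animal's loss in decibels, treating losses that reach the noise floor as lower bounds.

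Base your decision on the drug-versus-vehicle difference in loss at the 8-kHz suppressor.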